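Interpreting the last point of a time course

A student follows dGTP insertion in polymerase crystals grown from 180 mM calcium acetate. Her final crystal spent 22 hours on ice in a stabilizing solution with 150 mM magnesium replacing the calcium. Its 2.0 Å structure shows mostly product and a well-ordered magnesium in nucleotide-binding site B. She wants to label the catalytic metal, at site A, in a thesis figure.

Site A may still be about three-quarters calcium. Site B can exchange without it, and product records earlier catalysis, so neither identifies the ion present at freezing. Before labeling it, model 0.7 calcium and 0.3 magnesium there. Refine these independently of site B and product, limiting their total to one and holding B-factors close to those of the ligands. Because retention is documented only narrowly, vary the starting ratio and look for a calcium anomalous peak. Assign a light ion only if the site shows no scattering beyond its ten electrons.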